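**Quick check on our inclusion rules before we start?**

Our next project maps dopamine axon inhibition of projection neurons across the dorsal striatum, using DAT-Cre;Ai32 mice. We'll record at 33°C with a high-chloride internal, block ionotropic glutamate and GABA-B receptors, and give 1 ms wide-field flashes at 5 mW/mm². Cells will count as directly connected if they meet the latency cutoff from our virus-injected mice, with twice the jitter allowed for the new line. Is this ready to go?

**Best answer**

You are carrying a timing standard over to a preparation with a different starting mechanism, and assuming that its spread will grow. Yet a lag that repeats on each trial only moves the average. Adding a constant to a set of numbers does nothing to their standard deviation.

Here the starting mechanism is ChR2, and the reporter allele probably supplies less of it than the virus. A strong flash plausibly still fires the axons reliably, only later. Your rules could then fail in opposite directions: the viral latency cutoff would reject real direct connections, while the doubled jitter allowance would admit erratic responses that need investigating.

Under your conditions, expect Ai32 to lengthen mean latency and leave jitter about as low as with virus. The evidence is modest, so small jitter differences remain possible, but it gives no reason to double the limit.

Drop that allowance, and estimate the latency offset in pilot cells. Set your latency standard using an established monosynaptic connection, also driven through Ai32. Calculate jitter as each cell's standard deviation of single-sweep onsets. If it comes out high, or failures appear, vary the light power to test for marginal stimulation before classifying the cell.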